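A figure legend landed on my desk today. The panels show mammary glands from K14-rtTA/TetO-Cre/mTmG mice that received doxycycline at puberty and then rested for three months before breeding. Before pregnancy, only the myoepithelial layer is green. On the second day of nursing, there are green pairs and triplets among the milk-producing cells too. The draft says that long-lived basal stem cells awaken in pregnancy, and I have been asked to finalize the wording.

Three months of washout deals with leftover drug, but this driver can label luminal cells during pregnancy with no drug at all. That could explain every pair and triplet, however clean the virgin panel looks. I'll request triple-transgenic females that never received doxycycline, at the same parity and nursing day, and compare clones per epithelial area, taking one value per mouse. The leak is sparsely documented, so I can't borrow a rate. Unless our traced animals exceed that background, my legend will read, "These clones probably reflect doxycycline-independent recombination and do not establish basal origin."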